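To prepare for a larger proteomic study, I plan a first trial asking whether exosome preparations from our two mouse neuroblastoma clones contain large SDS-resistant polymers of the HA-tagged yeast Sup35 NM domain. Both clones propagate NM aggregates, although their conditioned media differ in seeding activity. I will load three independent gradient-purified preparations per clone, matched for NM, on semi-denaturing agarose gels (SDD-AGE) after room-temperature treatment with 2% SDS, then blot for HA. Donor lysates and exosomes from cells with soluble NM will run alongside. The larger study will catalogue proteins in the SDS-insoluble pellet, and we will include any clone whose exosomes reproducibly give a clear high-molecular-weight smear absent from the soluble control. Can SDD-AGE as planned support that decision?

I need to know whether each clone's exosomes contain SDS-resistant NM polymers, so I first ask whether the treatment exposes them without destroying them. At 20 g/L, SDS should be in large excess over the lipid and protein in a typical gel sample, so the vesicles should dissolve. NM amyloid withstands 2% SDS at room temperature, while ordinary complexes mostly dissociate. The donor lysates will show whether polymers survive, enter the gel and transfer.

Could I get a misleading smear? Residual membrane or overloading could retard soluble NM, but exosomes from the soluble-NM cells should share those artefacts. Free aggregates could accompany the vesicles, although the gradient should separate most dense protein from buoyant membranes. In any case, I am asking what the preparations contain, and the larger study will use the same kind of material.

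Could I miss polymers? Exosome yields are small, but matching for NM means I will already have detected the protein. If only a tiny fraction is polymerised, its smear could be too faint. I would then call that clone undetected without claiming it lacks polymers, and it would be a poor source for pellet proteomics anyway.

The difference in seeding activity might reflect particle number, uptake or polymer length, so the clones could give similar smears. That does not affect my decision, because I am judging each against the soluble control without ranking them. Shorter polymers should still run well behind monomer, and I do not need exact sizes. SDS resistance is also the property on which the later pellet depends, so the trial selects for the relevant material.

None of these risks undermines the inclusion rule. I will run SDD-AGE as planned and take forward any clone whose three preparations reproducibly give a clear high-molecular-weight smear absent from the soluble control.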